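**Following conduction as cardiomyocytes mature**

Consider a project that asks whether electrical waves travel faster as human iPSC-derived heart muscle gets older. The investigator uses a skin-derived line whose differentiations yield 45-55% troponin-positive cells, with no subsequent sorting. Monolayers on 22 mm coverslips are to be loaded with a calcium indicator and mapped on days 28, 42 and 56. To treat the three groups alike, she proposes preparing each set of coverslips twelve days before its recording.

Equal recovery periods appear fair, but they require dissociation on days 16, 30 and 44. The capacity of unsorted cultures to restore a continuous conducting layer can decline at around day 20. The two older groups would therefore be prone to clustering, slow spread and conduction block, which could conceal or even reverse a real gain with maturation.

The sound design prepares every coverslip at one early age and varies only the time spent on it.

**Preparation.** Once beating is coordinated, select a single day within days 12-18, with day 15 a convenient choice. Retain undisturbed wells for each recording date. Detach the remaining cells gently in TrypLE for approximately 5 minutes at 37°C, and plate them on Matrigel in RPMI/B27 with 10 µM Y-27632. Culture the three sets for a further 13, 27 and 41 days without passaging. Each interval exceeds the 10-day minimum, which allows for the week or so that conduction needs to recover.

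**Assessment.** Healthy cell structure does not prove that a layer conducts evenly, so four functional tests follow. First, confirm 1:1 capture with continuous wavefronts at 60 and 100 bpm, since the higher rate can expose hidden defects. Second, at 100 bpm, correlate calcium traces from two equal regions lying at least 10 mm apart along the conduction path, after aligning their first peaks. A coefficient of at least 0.8 is a working criterion, to be calibrated on controls because noise also reduces it. Third, compare velocity and maximum capture rate with the undisturbed wells of that age. Fourth, display each pixel's signal amplitude and verify that active areas join into branching tracts.

**Limits.** This guidance derives from a single laboratory's work with Wnt modulation, and the mechanism is unknown. An unfamiliar line should be replated on days 14, 18 and 24 and mapped at one age to establish its own window. Purified or commercial cells often tolerate later plating.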